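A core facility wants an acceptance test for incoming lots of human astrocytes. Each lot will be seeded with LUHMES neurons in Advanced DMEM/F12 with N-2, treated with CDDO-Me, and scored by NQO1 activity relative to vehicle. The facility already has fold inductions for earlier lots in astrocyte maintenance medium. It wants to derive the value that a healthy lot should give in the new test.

Let maintenance activity be V and the ceiling be C, so full induction is C/V. A medium multiplying baseline by B leaves F = C/(BV), assuming C is fixed. Advanced DMEM/F12 medium can activate astrocytic Nrf2 even without neurons, cAMP or GDNF. Once BV reaches C, healthy lots score about 1 with Keap1-directed drugs, however many replicates are run.

Therefore change the base before removing supplements, trying Neurobasal/B-27 first. Evidence is limited, so measure B and F in astrocytes alone, require B near 1 with F preserved, and confirm in co-culture.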